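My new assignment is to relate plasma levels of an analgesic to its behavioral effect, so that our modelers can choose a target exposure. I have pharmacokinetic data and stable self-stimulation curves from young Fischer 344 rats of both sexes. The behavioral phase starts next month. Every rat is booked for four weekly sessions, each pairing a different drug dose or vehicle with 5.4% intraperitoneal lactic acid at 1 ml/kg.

The females are booked for 5.4%, and that has to change. One such injection can nearly abolish their responding, which may remain low two weeks on. I would risk harming them, and the model would mistake carryover for an exposure effect. About 1.8% should depress their maximal rate as much as 5.4% does in males. Lowering everyone to 1.8% would instead make the male target look too easy to reach.

Since the evidence is slim and other laboratories' findings are inconsistent, I'll check with ascending concentrations in a few rats per sex, selecting similar, partial losses of maximal rate. I'll fit sigmoids and track both the within-session drop in that rate and the increase in log half-maximal frequency.

Return to each rat's original baseline will decide when I retest, because same-session differences hide lingering depression. I'll counterbalance doses and confirm reversibility with ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid. The modelers will get separate exposure-response curves for each sex, labeled with acid strength, with no claim that pain was equal.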